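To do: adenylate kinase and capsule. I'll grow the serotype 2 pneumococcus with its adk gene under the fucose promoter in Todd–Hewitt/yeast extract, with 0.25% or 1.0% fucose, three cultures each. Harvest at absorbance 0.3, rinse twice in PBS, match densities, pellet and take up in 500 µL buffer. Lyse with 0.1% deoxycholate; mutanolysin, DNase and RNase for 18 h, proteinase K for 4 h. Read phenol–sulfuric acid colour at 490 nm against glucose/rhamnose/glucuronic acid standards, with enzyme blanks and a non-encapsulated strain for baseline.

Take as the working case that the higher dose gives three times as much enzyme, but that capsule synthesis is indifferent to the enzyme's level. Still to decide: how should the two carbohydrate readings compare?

Fucose itself gives colour with phenol–sulfuric acid, and one group gets four times as much, so I should estimate the carryover. At 1.0% the medium holds 10 mg/mL. If a pellet retains roughly 20 µL, that is 200 µg of fucose. Two rinses of even 1 mL each dilute it about 2,500-fold, leaving around 0.1 µg, and pelleting again after matching densities lowers it further. Capsule from several millilitres of culture should amount to micrograms or tens of micrograms, so the residue is too small to matter.

Nor is fucose likely to feed capsule production. The serotype 2 polymer is made of glucose, rhamnose and glucuronic acid, and pneumococci generally cannot grow on free fucose. Both groups are living on the glucose in the same rich medium.

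If the extra adenylate kinase changes growth rate, harvesting at the same absorbance and matching densities still gives me comparable amounts of cells at a similar growth stage. Sugars from the cell wall and nucleic acids will contribute about equally to both readings, and the non-encapsulated strain and enzyme blanks account for that background.

With capsule synthesis indifferent to the threefold difference in enzyme, the 0.25% and 1.0% cultures should give the same carbohydrate reading within replicate scatter, a ratio of about one, with both clearly above the non-encapsulated baseline.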